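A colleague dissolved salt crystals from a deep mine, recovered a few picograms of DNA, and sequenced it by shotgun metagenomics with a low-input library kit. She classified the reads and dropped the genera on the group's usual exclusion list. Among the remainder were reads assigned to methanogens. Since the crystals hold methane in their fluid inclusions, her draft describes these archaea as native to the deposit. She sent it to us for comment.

The draft most needs extraction blanks and mine sampling controls taken through the same library preparation, sequenced however low their yield, and searched against a database that includes archaea. Shotgun sequencing reads stray DNA just as amplicon sequencing does. Methanogens can occur in blanks, yet exclusion lists rest largely on bacterial work and let them through. Methane in the crystals cannot tell us where the DNA came from.

She should extract fresh crystals beside those controls, map all unfiltered reads to the same methanogen references, and compare counts, prevalence, and single-nucleotide differences wherever coverage allows. If a blank shares a strain, she should check for spillover from a rich library before discarding it.

A strain that recurs in independent extractions and is missing from the controls is a probable resident. One that is about as well represented in controls is a possible contaminant. How often methanogens enter this way is unknown, so only her own controls can settle it. For now, the draft should call their origin unresolved.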